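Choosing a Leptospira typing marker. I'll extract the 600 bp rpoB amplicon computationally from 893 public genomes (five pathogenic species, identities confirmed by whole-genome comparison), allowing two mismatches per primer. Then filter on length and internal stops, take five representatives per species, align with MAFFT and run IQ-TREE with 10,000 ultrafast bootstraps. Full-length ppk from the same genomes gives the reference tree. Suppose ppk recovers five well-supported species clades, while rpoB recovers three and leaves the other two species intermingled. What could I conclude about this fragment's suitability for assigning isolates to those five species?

Consider what this stretch of DNA has been through before it reaches your tree. It encodes part of an essential polymerase, so selection removes most protein changes, and 600 bases may collect few diagnostic differences between close species. It may also have crossed between species by recombination. Computational extraction preserves that history: your primer and length filters can drop a sequence, but they don't alter those that pass.

Could choosing only five representatives per species create the intermingling? Sparse sampling can misplace long branches, but these are short branches among close relatives. If the fragment carried enough consistent differences between the two species, any five members of each would carry them too. Adding genomes would leave the shared or conflicting alleles you already found in place. The same genomes also separate with ppk, and their identities are independently confirmed, so neither sampling nor mislabelling is a likely explanation. A small sample is more likely to flatter the marker by missing unusual alleles in the three species that look clean.

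You could conclude that this fragment is unsuitable on its own for tree-based assignment across all five species. It resolves three in your sample but does not reliably distinguish the other two, for which ppk is the better marker. Near-identical sequences with weak support would point to too little signal, while strongly supported mixed clades would suggest recombination or shared ancestral variation. Either way, report isolates in that group as belonging to the unresolved pair until ppk or genome data separate them. The conclusion applies to this fragment and need not extend to full-length rpoB.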